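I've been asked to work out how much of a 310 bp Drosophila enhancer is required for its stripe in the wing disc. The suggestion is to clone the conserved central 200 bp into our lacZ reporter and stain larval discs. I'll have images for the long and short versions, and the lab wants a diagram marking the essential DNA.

That diagram makes a claim about the intact enhancer, and a stripe from the short piece won't be enough to support it. I'm thinking of twk-16 in C. elegans, where cutting off both flanks leaves weak, less specific activity, but exchanging them for other DNA of equal length leaves none. I can't assume flies behave that way, though I can check.

So the important addition is a 310 bp construct with both ends rewritten, preserving their lengths and base composition. I'll put it, the original and the 200 bp piece into identical vectors. I need three or more lines of each, picked on the eye-color marker before any staining. I'll tally discs with the stripe separately from discs with stray staining, and disregard differences no larger than those between lines.

If all three look alike, the short piece will do for this reporter. If both alterations do the same damage, the ends stay. If the short and rewritten versions disagree, I'll keep the ends on the diagram and continue mapping in the full 310 bp.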